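Bleaching around Arabidopsis veins is meant to report a silencing RNA's movement from cell to cell. Yet I read that mutants with real movement defects still bleach, probably because the RNA also travels in the sap and through a less affected class of channels.

Worm learning poses a similar difficulty. Silencing one neuron type can leave odour learning intact, although silencing it along with other neurons nearly abolishes learning. The others probably cover for it, though weaker silencing is possible. Both assays score an ending that can apparently be reached in two ways.

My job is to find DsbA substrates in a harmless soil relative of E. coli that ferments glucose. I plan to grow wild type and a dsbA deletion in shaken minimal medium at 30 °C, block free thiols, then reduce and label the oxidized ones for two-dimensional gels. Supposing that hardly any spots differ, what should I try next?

I too would be removing one route and scoring only the finished product. Anything else that makes that product will shrink the apparent loss. Disulfide label is my bleached leaf, and oxygen may be my sap or spare neurons. In aerated E. coli, some substrates oxidize without DsbA, probably through air itself, even with shaking matched. If this isolate does likewise, I would discard real substrates.

That is only a suspicion here, so I'll test it by growing both strains in completely filled, sealed 15 mL screw-cap tubes beside a shaken pair. I'll inoculate thinly, harvest before growth levels off, and put 1.8 mL into 200 µL of ice-cold 100% trichloroacetic acid immediately on opening. If oxygen is hiding substrates, the gap between strains should widen in the tubes.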